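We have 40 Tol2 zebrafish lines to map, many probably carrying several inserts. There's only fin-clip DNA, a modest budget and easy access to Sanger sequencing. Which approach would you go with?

I'd use linker-mediated PCR with Sanger sequencing, since it works on fin-clip DNA and resolves several inserts as separate bands.

Digest 200 to 500 ng with a four-base cutter, ligate a matching splinkerette adapter, and run two nested PCRs outward from Tol2, diluting about 1:100 between rounds. Use two enzymes separately, such as AluI and DpnII, checking that neither cuts between your primers and the transposon end. Separate products on 2% agarose, cut out each band and sequence with the inner Tol2 primer. Clone only those giving mixed reads. Pilot four lines plus a wild type, and add the other Tol2 end for incomplete cases.

Accept reads that run from the Tol2 end into unique genomic sequence, then confirm each with a flanking primer paired with a Tol2 primer. That also gives you a genotyping assay. Test it on expressing and nonexpressing outcross embryos to learn which insert matters.

Inverse PCR is a good alternative if you'd rather skip adapters, or for stubborn lines. Palindromic sequence-targeted PCR skips ligation too, using linear amplification from Tol2, just one to three cooler cycles with a degenerate primer to limit background, then reamplification. It may be less clean with so few copies, so pilot it against wild type. If most fish carry more than four or five inserts, outcross first or price a single barcoded amplicon sequencing run, which may cost less than all that band cutting.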